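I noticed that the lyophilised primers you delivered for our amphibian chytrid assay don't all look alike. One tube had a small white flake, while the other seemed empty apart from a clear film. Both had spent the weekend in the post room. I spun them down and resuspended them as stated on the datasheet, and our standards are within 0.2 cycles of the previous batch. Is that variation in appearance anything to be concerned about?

No, that variation is normal. The amount of primer in a tube is tiny, and it can dry as a white flake, a clear film or nothing visible at all, depending on drying conditions and residual salt. Dry primers also tolerate a weekend at room temperature easily.

Standards within 0.2 cycles of the previous batch are within ordinary run-to-run variation and show that both primers resuspended properly, so carry on using them. Keep the stocks at minus 20 °C and make small working aliquots to limit repeated thawing and contamination.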